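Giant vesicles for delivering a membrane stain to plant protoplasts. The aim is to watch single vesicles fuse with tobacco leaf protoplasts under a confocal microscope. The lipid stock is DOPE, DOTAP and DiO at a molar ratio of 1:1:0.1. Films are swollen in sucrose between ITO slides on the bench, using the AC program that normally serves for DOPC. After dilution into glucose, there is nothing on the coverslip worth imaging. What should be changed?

Likely cause: The chamber is too warm. These lipids are fluid on the bench, but swelling also requires bilayers that can separate. About 5 mol% aromatic dye encourages connections between DOPE/DOTAP bilayers from roughly room temperature upward. Plasma cleaning and a stronger field, the usual remedies for charged lipids, are therefore insufficient alone.

Remedy: Electroform at 3 ± 1 °C.

1. Dry a fresh film on nitrogen-plasma-cleaned ITO under vacuum for 15 minutes.
2. Fill with chilled sucrose solution, osmotically matched to the protoplast medium.
3. Keep the chamber at 3 ± 1 °C throughout three hours of swelling. Raise the amplitude above the DOPC setting over successive cold runs.
4. Transfer into matched glucose on avidin-coated glass, and count what has settled after 30 minutes at 20 °C. Finished vesicles can be imaged at room temperature.

If the problem persists: Measure the temperature at the chamber itself before suspecting the slides. Cooling is an empirical remedy, and the standard recipe uses 150 mM sucrose, so run that concentration as a control for your more concentrated solution.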